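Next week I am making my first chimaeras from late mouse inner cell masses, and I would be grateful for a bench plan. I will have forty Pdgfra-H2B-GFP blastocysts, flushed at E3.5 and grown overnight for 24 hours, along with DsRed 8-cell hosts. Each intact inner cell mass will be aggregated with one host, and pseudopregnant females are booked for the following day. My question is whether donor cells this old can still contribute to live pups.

They can, provided that you stick the primitive endoderm side of each inner cell mass (ICM) to the host.

At this stage the ICM cannot make trophectoderm and depends on the host to enclose it. Offering the epiblast seems natural, since the endoderm looks like a barrier to mixing. However, endoderm left facing out persists on the surface in place of trophectoderm, and the embryo fails before birth. The likely but unproven explanation is that early blastomeres can surround endoderm they touch directly, whereas polarised trophectoderm cannot spread over it later. Careless pairing could thus make capable donor cells look too old.

1. Remove the host zonae and isolate the ICMs by immunosurgery.
2. Identify the GFP-positive layer of each ICM under the fluorescence stereomicroscope.
3. Move one ICM and one host into M2 with 300 µg/ml phytohaemagglutinin, without letting them touch.
4. **Watching the fluorescence, aim the green face at the red blastomeres and nudge until they hold.** The epiblast should point away.
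5. Wash in M2 and culture the pairs individually in KSOM under oil. Confirm in the well that green still meets red, as a loose ICM might reattach the wrong way.
6. After about 24 hours, set aside any embryo with green cells on its exterior. Transfer the good ones to the oviducts of day-one pseudopregnant females.
7. Reserve several for 48 hours of culture and CDX2 staining, which should reveal an uninterrupted trophectoderm with all donor cells inside.

Judge success by that enclosure and by chimaeric pups, because wrongly oriented pairs also cavitate and implant. Expect most correctly oriented pairs to form normal blastocysts, but only a minority of transferred embryos to be born. The evidence is limited to cultured donors like yours, so repeat the CDX2 check if you switch to freshly flushed E4.5 embryos.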